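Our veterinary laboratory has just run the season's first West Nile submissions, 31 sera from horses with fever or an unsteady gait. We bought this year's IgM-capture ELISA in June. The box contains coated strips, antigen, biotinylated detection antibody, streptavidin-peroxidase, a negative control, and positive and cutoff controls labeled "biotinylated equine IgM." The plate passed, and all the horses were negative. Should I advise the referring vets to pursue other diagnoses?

The words "biotinylated equine IgM" mean that your controls carry their own biotin. They stick to the anti-IgM coating and pick up streptavidin-peroxidase with no help from the antigen or detection antibody. A sick horse's IgM needs both. If either reagent were bad, you would see exactly this plate, however many horses were infected.

Tell the vets that West Nile remains possible while they investigate other causes. Ask a reference laboratory for confirmed West Nile IgM-positive horse sera, and try this lot on 8 to 10 known samples ranging from negative through weak to strong. Then repeat the submissions with a negative serum and a steady weak positive on the plate. Weak is better because a strong sample can stay above the cutoff after considerable sensitivity is lost.

The negatives count only if that weak serum reads positive. If it does not, send the submissions out and notify the manufacturer. Keep both sera in every run this season. Even with a sound assay, a horse bled very early may need a second sample.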